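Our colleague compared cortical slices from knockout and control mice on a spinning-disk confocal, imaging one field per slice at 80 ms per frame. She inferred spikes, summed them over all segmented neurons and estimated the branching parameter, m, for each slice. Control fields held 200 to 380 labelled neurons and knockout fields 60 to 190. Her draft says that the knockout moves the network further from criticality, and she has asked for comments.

The knockout fields contain fewer neurons, and some have well under 100. That matters with 80 ms frames. The usual estimator, multistep regression, tolerates spikes missed at random, but a confocal follows the same cells throughout and pools their spikes within each frame. This combination pulls m down as the count shrinks, so sparse labelling alone could produce her conclusion.

She should draw many random subsets at several sizes from each slice. For each, she should regress summed activity A(t+k) on A(t), fit the slopes with r_k = b·m^k over a common lag range, and plot m against count. With genotypes hidden, she should choose one count where the curves flatten, provisionally 125 or more, and average repeated draws there. Slices below it leave the main comparison, with exclusions reported by genotype. Cutting everything to 60 is a poor substitute, since the bias also depends on the true m.

The thresholds come from one model and matching is an untested precaution, so she should check that the difference survives other counts, including one that restores the excluded slices.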